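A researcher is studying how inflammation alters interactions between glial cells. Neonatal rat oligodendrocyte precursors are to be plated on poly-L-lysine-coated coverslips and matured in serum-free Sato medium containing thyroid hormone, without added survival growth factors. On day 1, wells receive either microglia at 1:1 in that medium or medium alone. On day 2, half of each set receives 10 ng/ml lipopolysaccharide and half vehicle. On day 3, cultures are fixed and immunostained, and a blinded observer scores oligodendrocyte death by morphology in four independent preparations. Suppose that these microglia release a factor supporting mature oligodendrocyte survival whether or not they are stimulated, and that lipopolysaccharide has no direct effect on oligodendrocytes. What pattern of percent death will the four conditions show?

I'll start with the medium. Without added survival factors, maturing oligodendrocytes should undergo appreciable death, leaving room for microglia to rescue them. Any insulin in the Sato formulation may soften that loss, but is unlikely to abolish it.

Thyroid hormone does more than switch on myelin genes, since it can influence survival and act on microglia. Could it explain the apparent protection? It is present at the same concentration in every well, and the controls receive the same medium addition. Microglia would have to change its availability substantially, which seems unlikely with such a small cell mass. It may set the baseline, but should not create the difference. The poly-L-lysine and fixation are likewise shared, and any dead cells rinsed away would tend to understate death where it is greatest.

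Lipopolysaccharide needs more thought, because it can make microglia release TNF and nitric oxide alongside the survival factor. To reverse the pattern, that injury would have to outweigh the support within one day. Mature oligodendrocytes are considerably more resistant than precursors, and 10 ng/ml without serum or added interferon-gamma is a modest stimulus, so I doubt it will.

I therefore expect two high values and two low ones. Oligodendrocytes alone should show similar, relatively high percent death with vehicle or lipopolysaccharide. Both co-cultures should show lower death, at roughly similar levels with or without lipopolysaccharide. The main effect will be protection by microglia, with little effect of stimulation.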